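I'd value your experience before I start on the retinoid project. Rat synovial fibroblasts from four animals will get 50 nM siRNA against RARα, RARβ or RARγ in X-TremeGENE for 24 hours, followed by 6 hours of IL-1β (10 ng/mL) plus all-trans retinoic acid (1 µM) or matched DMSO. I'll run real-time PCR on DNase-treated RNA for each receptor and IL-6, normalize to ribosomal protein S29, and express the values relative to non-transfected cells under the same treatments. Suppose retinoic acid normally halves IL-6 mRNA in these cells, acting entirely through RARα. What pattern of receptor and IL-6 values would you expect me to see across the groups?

Let's imagine we wrongly cleared RARα despite convincing knockdown by PCR. The unseen step would be protein turnover, since receptor made before transfection could still respond. Most of it would have to survive to hide the effect. RARs generally turn over in hours, so after 24 hours we would more likely get partial rescue than none.

Could transfection itself lower receptor mRNA and imitate knockdown? Our non-transfected reference cannot tell us, but the three siRNAs check one another. A general effect would appear in all three groups, and it is unlikely to produce a large, selective fall in each intended target. A non-targeting siRNA would still be a useful addition.

So we expect each targeted receptor at roughly 0.2–0.4 of its non-transfected value, with the others near 1. One exception is that RARβ is retinoic acid-inducible and may also read low after RARα knockdown in treated wells. With DMSO, IL-6 should be near 1 throughout. With retinoic acid, it should stay near 1 for RARβ and RARγ siRNA but rise towards 2 for RARα siRNA, roughly 1.5–1.8 with incomplete depletion. That rise represents lost suppression, because our reference cells have already had their IL-6 halved.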